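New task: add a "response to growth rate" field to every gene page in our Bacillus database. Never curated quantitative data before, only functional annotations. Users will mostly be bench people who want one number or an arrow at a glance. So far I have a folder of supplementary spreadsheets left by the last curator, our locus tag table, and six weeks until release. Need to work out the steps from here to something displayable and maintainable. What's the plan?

I'd ship one arrow per gene, based on a consensus of all suitable datasets, with the number and sources a click away. A single dataset reflects its own errors and growth conditions, so many of its arrows would flip in another.

Spend week one listing each spreadsheet's paper, strain, measurement (RNA or protein), units, conditions and reuse terms, and searching the literature for more. Keep every wild-type, steady-state dataset with at least three measured growth rates spanning twofold or more, preferably replicated and varied by nutrients rather than stress. Keep RNA separate from protein. Download each afresh in case your copy was edited. If only one qualifies, label its arrows provisional. If none does, fall back on a clearly labelled fast versus slow comparison.

In week two, map the identifiers to your locus tags. Watch for old tag formats and gene synonyms, and set ambiguous matches aside for manual review. Convert protein abundances to fractions of total copies, dividing masses by molecular weight first.

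In week three, fit log2 abundance against growth rate for each gene detected in at least half a dataset's conditions. Fit each dataset separately, so laboratory offsets don't look like growth effects. For genes present in most datasets, combine the slopes k and standard errors SE as Σ(k/SE²)/Σ(1/SE²), checking that no small dataset dominates through accidentally tiny errors. Convert this to a fold change across one stated growth range, which bench users will find easier to read. A reasonable rule is up or down for at least 1.5-fold at 5% false discovery rate, flat when the confidence interval lies within those limits, and unclear otherwise. Keep "no data" separate, and flag clear conflicts, which may be real regulation. Ask a quantitative colleague to review this step, and check that ribosomal proteins mostly rise with growth rate, which quickly catches a reversed sign.

Use week four to build the display, with wording such as "Protein level 2.1-fold higher in fast growth, 2 of 2 datasets agree" beside the arrow, linked to a small plot, the conditions and the citations. Say that abundance is relative to total protein or RNA, if that is what was measured. In week five, try it on a few bench users and check twenty genes by hand against the sources. Rebuild from about 100 random subsets of conditions to see which arrows are still unstable.

Keep week six for fixes and a one-page procedure. Store one record per gene per dataset, plus the consensus, generated from untouched source files by a version-controlled script, so that updates only need a rerun.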